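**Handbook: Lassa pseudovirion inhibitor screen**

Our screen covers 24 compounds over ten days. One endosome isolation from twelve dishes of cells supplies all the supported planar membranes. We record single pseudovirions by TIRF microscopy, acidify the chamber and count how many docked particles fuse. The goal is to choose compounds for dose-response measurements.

1. Refrigerate the endosomes at 4 °C and label them "Do not freeze." Storage at −80 °C can yield malformed membranes on which virus docks normally but cannot fuse, mimicking a hit.
2. Make membranes as needed and finish within two weeks. Expect to lose roughly a quarter of the fusion by then, although this estimate rests on limited evidence.
3. Verify smoothness and vehicle-control fusion daily, because docking hides the damage.
4. Score inhibition as 1 − (treated fused fraction / that day's control fused fraction), so that aging is not credited to a compound.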